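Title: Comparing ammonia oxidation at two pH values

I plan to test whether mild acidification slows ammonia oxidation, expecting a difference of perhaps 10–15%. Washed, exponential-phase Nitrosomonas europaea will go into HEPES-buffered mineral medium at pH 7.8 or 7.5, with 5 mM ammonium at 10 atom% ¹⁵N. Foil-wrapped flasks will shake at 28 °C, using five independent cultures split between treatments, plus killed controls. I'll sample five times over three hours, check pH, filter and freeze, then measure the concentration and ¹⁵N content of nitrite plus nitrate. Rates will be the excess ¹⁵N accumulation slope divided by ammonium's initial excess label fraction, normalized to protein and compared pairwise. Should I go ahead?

With an expected difference of only 10–15%, I want to know whether nitrogen could be lost unequally between treatments. Free ammonia makes up roughly 4% of the pool at pH 7.8 and 2% at 7.5, so more could evaporate at the higher pH. Over three hours, though, that should remove little of a 5 mM pool and barely alter its label fraction. The halving of free ammonia is itself part of how acidification slows oxidation, so it belongs in the result.

Could the label be diluted or diverted? Washed cells should release very little unlabelled ammonium relative to that pool, making the initial enrichment a reasonable divisor. Some nitrogen enters biomass, and a little oxidised nitrogen remains as hydroxylamine or escapes as NO and N₂O. In shaken, oxygenated cultures, those side products should be too minor to produce the expected difference.

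Nearly all the product should therefore be nitrite, which passes through the filter. Nitrite can be lost in acidic samples, including during freezing, but these are mildly alkaline, HEPES-buffered and not acid-preserved. Any conversion to nitrate stays within the measured pool. Carried-over nitrite would lower the product's enrichment, but using both concentration and isotope content to calculate excess ¹⁵N accounts for that. Killed controls cover abiotic production and background from labelled ammonium.

Oxidation also releases acid, which could shift the treatments during the run. Both sit within HEPES's useful range, and the pH checks would reveal meaningful drift. Three hours is well short of a typical doubling time, so unequal growth should matter little, and five time points should expose a marked lag or curvature.

I am fairly confident that none of these risks would materially distort the paired comparison, so I would go ahead as planned.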